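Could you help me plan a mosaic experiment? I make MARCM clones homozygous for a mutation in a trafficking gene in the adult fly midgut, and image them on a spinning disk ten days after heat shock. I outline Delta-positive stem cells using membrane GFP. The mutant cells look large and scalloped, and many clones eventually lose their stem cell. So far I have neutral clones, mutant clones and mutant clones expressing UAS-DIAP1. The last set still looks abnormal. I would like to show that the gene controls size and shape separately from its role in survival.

Your most important addition is a fourth cross, giving neutral clones that express UAS-DIAP1. DIAP1 can enlarge otherwise normal intestinal stem cells, and large cells tend to be more scalloped whatever their genotype. Your protected mutant cells could therefore differ from neutral clones purely because of the transgene. The evidence for this is narrow and the mechanism is unknown, so measure both effects in your clones.

1. Induce and image all four genotypes on the same schedule. Verify that DIAP1 helps mutant clones keep their stem cells.
2. For each stem cell, record its gut, area, aspect ratio (major/minor axis) and form factor (4π × area/perimeter²). A low form factor with a high aspect ratio may just mean elongation.
3. Examine the area distributions. An apoptosis-independent size effect is supported only if mutant DIAP1 cells are larger than neutral DIAP1 cells. If the two are similarly enlarged, the question stays open.
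4. Plot form factor against area, with a Spearman correlation for each genotype. You can skip size matching if the two are unrelated or the area distributions agree.
5. Otherwise, select an area window that all genotypes occupy, and confirm that their sizes are similar inside it. List the cell counts, as neutral clones may supply few large cells.
6. Within the window, run Mann–Whitney tests on gut medians, since clones in one gut are not independent. Compare mutant DIAP1 with neutral DIAP1 for persistence, and with the plain mutant for rescue. Subtracting the neutral DIAP1 mean is no substitute, because shape may change more steeply with size in mutant cells.
7. Repeat with other window limits. Show the unmatched results as well, because growth may be a real part of the phenotype.

If matched mutant cells are equally scalloped with and without DIAP1, and more scalloped than neutral DIAP1 cells, you can say that apoptosis is probably not the main cause of their shape. You will not have excluded other death pathways.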